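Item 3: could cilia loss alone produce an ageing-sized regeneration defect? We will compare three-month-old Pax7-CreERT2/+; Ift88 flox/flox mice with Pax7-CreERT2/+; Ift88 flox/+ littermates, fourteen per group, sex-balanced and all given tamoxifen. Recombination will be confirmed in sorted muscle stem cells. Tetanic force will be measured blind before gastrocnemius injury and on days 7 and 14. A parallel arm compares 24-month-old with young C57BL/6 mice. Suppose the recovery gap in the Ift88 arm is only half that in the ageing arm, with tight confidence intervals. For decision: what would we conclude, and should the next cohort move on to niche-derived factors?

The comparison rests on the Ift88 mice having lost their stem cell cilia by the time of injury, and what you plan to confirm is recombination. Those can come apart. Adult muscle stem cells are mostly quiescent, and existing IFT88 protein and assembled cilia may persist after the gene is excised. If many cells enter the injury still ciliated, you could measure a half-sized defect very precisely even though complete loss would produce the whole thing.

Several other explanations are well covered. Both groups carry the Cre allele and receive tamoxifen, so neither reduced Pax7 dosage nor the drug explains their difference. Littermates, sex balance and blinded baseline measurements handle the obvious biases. But are the controls normal? They carry Cre and a floxed allele, so tamoxifen leaves their stem cells with one Ift88 copy. You are measuring the step from one copy to none. If losing the first copy already impairs recovery, that part of the effect is missing from your gap, however tight the intervals.

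Argument cannot tell us whether one copy is enough, since for many genes it is. The empirical evidence is thin, but it indicates that deleting one Ift88 allele in adult muscle stem cells can reduce both ciliation and regeneration. Only a comparison with intact mice would show how much that matters here, and your young C57BL/6 group is not matched for Cre or tamoxifen.

I would conclude that an ageing-sized defect remains possible, and hold off on niche factors. Use the next cohort to compare tamoxifen-treated Pax7-CreERT2/+ littermates that are Ift88 +/+, flox/+ and flox/flox, fourteen of each, measuring the knockout deficit against +/+. Also count ciliated stem cells in about four extra uninjured mice per genotype at the usual injury time, which would reveal both depleted heterozygotes and cilia persisting in knockouts.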